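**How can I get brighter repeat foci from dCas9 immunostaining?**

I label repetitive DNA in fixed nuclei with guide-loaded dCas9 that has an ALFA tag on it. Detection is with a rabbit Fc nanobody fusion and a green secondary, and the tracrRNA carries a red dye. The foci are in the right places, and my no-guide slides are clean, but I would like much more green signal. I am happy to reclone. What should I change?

Most people would first try two or three tags, nicely spaced, and go no further for fear of harming dCas9. Unfortunately, three in a row look about as bright as one, and short spacers do not rescue them. Even three on both ends leaves you with around half of what you could get.

With your detection, signal tracks copy number almost proportionally from three up to twelve, so **use six on each end**. Resist doubling again, since twelve on each end gives poorer labelling and a dirtier background.

Here is the whole workflow.

1. Clone six ALFA copies before dCas9 and six after it, finishing with a histidine tag. Use five-residue glycine-serine linkers between copies simply to match the known design.
2. Purify the protein and load it with your guide, using Atto550 tracrRNA. Bind, wash, post-fix and block as you normally would for CRISPR-FISH.
3. Incubate with your nanobody-Fc fusion, also called a minibody, at 1:500 in 1% BSA/PBS for an hour at 37°C in a humid box. Keep this reagent, because directly labelled nanobody may not reward extra tags.
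4. Wash in PBS three times, for five minutes each.
5. Incubate with Alexa 488 anti-rabbit at 1:100 for an hour at 37°C. Wash again, dehydrate, air-dry and mount with DAPI.
6. Run your old protein alongside at an equal concentration. In 25 to 50 nuclei per protein, check that the colours coincide and work out (green foci − green background) / (red foci − red background). Background means nuclear area outside the foci.
7. Look at the uncorrected images too, as weak binding can disappear in that ratio. Titrate both antibodies against your no-guide slides.

The evidence is thin beyond abundant plant centromere repeats, so trust your own comparison. Longer linkers and totals between twelve and twenty-four remain untested.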